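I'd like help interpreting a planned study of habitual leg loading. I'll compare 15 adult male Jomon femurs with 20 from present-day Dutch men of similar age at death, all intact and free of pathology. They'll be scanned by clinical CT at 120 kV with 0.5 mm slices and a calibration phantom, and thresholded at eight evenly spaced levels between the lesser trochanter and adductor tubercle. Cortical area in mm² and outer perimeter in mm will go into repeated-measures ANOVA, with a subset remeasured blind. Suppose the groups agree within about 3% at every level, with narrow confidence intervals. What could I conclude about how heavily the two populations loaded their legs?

Your measurements are absolute dimensions, and a femur's size reflects the body it carries as well as what that body does. These populations differ greatly in build. As rough estimates, Jomon men stood about 158 cm and weighed 55–60 kg, whereas present-day Dutch men are around 182 cm and 80–85 kg. Sampling at proportional levels matches anatomical position but does not remove that difference.

Only a mass difference of several percent would be needed to exceed your 3% agreement, and the likely one is far larger. Equal cortical area would give the Jomon roughly 35–50% more bone per kilogram. Their shorter femurs also provide shorter bending levers, so similar cross-sections would be stronger still relative to body size.

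Burial could alter mineral density and shift your thresholded edges, which the phantom would not fully correct. In intact, thick femoral cortex, though, I would expect errors of a few percent, far too small to erase that contrast.

You therefore could not conclude that the groups loaded their legs similarly. The match would indicate that Jomon femurs were considerably more robust for body size, consistent with heavier habitual loading, although ancestry, nutrition and activity during growth also contribute. Measure femoral length and head diameter from your scans, estimate body mass, and compare cortical area per unit mass and polar section modulus divided by mass times length. I would expect the Jomon values to be clearly higher.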